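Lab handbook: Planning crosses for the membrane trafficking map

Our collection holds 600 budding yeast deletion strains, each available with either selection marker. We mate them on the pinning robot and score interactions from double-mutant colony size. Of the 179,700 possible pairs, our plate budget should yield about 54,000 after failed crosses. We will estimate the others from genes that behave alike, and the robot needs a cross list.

Two genes can be recognized as similar only through partners measured against both. Scattering crosses at our 30% coverage leaves about 600 × 0.3² = 54 such partners. Thin overlap probably explains why scattering can lose to a common panel once half the map is missing.

1. Mask a comparable dense map repeatedly to 30% under both layouts, because the panel's advantage has not appeared in every lab.
2. Set aside 2,000 measurements for random non-panel pairs, since panel pairs may misrepresent accuracy elsewhere.
3. Draw 94 panel genes randomly, to avoid favoring familiar pathways. This is the largest m satisfying m(600 − m) + m(m − 1)/2 ≤ 52,000.
4. Cross each with all 599 other genes, raising shared partners to about 94.
5. Rank neighbors by Euclidean distance, adjusted for partner count because failures leave gaps.
6. For A–B, take A's scores with B's five nearest measured neighbors, the reverse five, and 25 between the neighbor sets. Fit a linear regression on these, which predicts better than averaging.
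7. Correlate predictions with the reserved scores, keeping those out of steps 5 and 6 to prevent leakage.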